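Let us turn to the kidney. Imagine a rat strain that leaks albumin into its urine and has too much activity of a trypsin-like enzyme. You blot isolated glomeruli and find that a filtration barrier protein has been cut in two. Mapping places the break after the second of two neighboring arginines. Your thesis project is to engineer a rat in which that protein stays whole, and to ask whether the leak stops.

Change just that second arginine, and make it glutamine. Removing both feels safer, but may barely improve protection while wrecking the protein, so your rat leaks anyway. Touch the neighbor only if substantial cutting continues in tissue.

Can normal expression, location and dimerization reassure you? They cannot. Compare otherwise healthy homozygotes with wild types and both knockouts for survival, histology and urinary albumin. Resembling the substrate knockout rules out a rescue experiment. Resembling the enzyme knockout suggests cleavage is normally needed. We have this lesson from only one protein, so run those comparisons.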